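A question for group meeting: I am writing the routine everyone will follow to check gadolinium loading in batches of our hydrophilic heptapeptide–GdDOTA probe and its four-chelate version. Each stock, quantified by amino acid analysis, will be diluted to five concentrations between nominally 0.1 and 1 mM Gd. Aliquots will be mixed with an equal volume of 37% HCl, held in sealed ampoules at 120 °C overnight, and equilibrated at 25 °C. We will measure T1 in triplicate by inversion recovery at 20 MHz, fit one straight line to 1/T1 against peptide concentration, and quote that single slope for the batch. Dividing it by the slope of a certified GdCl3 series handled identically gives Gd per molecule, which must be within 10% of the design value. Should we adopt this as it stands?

We should start with whether one slope can describe both probes, because intact chelates relax water differently depending on their size, tumbling and any aggregation. Here, though, we measure after a night in roughly 6 M HCl at 120 °C, which hydrolyses the peptide and should leave the same free gadolinium species as in the standard.

Could enough GdDOTA survive to matter? Assuming 16 hours, we get 99% release provided the half-life is below about 2.4 hours. Typical half-lives are days to weeks in 0.1 M acid at room temperature, and we have sixty times the acid and are 95 degrees hotter, so the margin should be wide. Nor should the complex reform on cooling, since the ligand stays fully protonated. Acid and chloride do alter relaxivity, but the identically treated standard takes care of that.

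Next we can compare signal with background. After mixing we have 0.05 to 0.5 mM Gd. With a typical relaxivity of about 13 per mM per second, that adds roughly 0.65 to 6.5 per second to a blank near 0.5, which is easily measured. Dissolved oxygen and impurities in the acid go into the intercept, and millimolar amino acids are far too dilute to change the viscosity appreciably. We therefore have no reason to expect curvature, and the twofold dilution cancels in the ratio of slopes.

Triplicate T1 readings do not capture error in the stock concentration, so we must allow for that separately. Assuming 3 to 5% for amino acid analysis and 2% for each slope, we get about 4 to 6% overall. That makes borderline batches uncertain, as with any tolerance, but it separates full loading well from the 25% deficit of one empty site in four. We are measuring total gadolinium, yet unbound metal would have to reach 0.1 or 0.4 equivalents to shift the result by 10%, which would be a gross purification failure that nothing here suggests.

We can adopt the routine as it stands, with one slope per batch, and I am confident that it suits both probes.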